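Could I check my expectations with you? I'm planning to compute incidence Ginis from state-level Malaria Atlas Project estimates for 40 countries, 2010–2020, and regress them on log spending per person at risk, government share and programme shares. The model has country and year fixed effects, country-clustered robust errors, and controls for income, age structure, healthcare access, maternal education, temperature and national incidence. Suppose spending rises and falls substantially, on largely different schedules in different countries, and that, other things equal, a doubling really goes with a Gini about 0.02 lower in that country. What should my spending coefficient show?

My first thought is whether the year effects could swallow the signal. They would remove most of the useful variation if spending moved in step everywhere, but your countries have large changes on different schedules. Plenty of variation should survive, and removing shared trends protects the comparison.

Next I wonder whether errors in the modelled incidence really cancel when a country is compared with itself. A uniform proportional error drops out of a Gini, and a constant offset in the Gini goes into the country effect. Smoothing that changes with surveillance spending would not cancel. However, it would need to shift the Gini by something approaching 0.02 per doubling to overturn the result, and nothing here points to that. I would simply describe the outcome as inequality in estimated incidence.

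I also notice that controlling for national incidence removes any association running through overall burden, but that matches your "other things equal" supposition.

So I expect a negative coefficient of about −0.02/ln 2, or −0.029, with natural-log spending and a Gini on the 0–1 scale. With base-two logs it would be about −0.02. Your clustered interval will show how precisely you have recovered that conditional, within-country association.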